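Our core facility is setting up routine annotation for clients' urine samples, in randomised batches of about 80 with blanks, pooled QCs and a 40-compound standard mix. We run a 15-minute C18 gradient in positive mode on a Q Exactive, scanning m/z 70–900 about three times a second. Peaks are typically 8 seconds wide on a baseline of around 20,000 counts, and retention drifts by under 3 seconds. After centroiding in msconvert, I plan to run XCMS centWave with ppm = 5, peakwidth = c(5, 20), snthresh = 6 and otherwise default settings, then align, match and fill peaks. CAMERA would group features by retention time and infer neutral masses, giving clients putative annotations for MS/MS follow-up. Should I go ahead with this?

Your peak detection settings suit the data. An 8-second peak gets about 24 scans and sits comfortably within your width range, and 5 ppm is reasonable for a Q Exactive. The default intensity prefilter is far below your baseline and will reject almost nothing, but the signal-to-noise test still applies, so I would expect the cost to be mainly computing time and some weak features that blanks and QCs can expose. Drift under 3 seconds is easy to align.

The tighter constraint is separation. Fifteen minutes holds only about 110 peak widths, while urine yields thousands of features, many crowded near the start of a C18 run. Grouping by retention time alone will therefore put unrelated compounds together. As a group grows, the number of possible pairs rises roughly with its square, and some will match adduct or neutral-loss spacings by chance or through related chemistry. CAMERA could then give clients convincing but wrong neutral masses. I cannot predict the rate, and your 40-compound mix could look excellent regardless, because it has so little co-elution. MS/MS would catch many errors, but only after clients had paid to pursue them.

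Crowding also matters when matching across samples. If you leave density grouping at its defaults, the 30-second bandwidth and 0.25 m/z bins risk merging neighbouring isomers and distinct masses that your instrument has resolved.

Go ahead with your centWave settings, but match peaks with bw around 3 and binSize around 0.01. In CAMERA, run groupCorr after groupFWHM and before findAdducts, enabling both peak-shape and across-sample correlation, with thresholds starting at 0.75. Ions from one compound should rise and fall together across 80 different urines, whereas accidental neighbours usually will not, so this gives you better-supported annotations without further injections.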